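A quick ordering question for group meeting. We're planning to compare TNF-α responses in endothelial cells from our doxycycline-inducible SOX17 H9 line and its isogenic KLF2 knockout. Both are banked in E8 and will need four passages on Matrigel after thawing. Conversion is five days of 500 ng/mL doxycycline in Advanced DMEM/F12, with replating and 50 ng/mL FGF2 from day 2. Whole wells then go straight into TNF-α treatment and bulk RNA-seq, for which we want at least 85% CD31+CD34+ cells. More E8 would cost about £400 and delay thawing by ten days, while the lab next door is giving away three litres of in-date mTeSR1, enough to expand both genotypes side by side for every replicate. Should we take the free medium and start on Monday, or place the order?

The free medium would probably keep both lines pluripotent, and four passages is enough to adapt them on Matrigel. Expanding the genotypes side by side also stops medium being confounded with genotype. Carryover doesn't worry me much either, since the cells spend five days in another medium and are replated on the way.

What matters more is the state they are in when doxycycline arrives. Your conversion is short, with no mesoderm induction step to bring different starting populations onto a common path. It relies on SOX17 acting directly on pluripotent cells, and SOX17 can drive endoderm as well as endothelium. The maintenance medium is therefore effectively part of the protocol. Your banks are in E8, so I assume your experience of conversion is too. Unlike E8, mTeSR1 contains albumin, added lipids and lithium, which inhibits GSK3 and can affect Wnt signalling. Four passages could shift lineage bias, and washing would not undo that. I can't say that purity would fall, but nothing here shows it would stay above 85%.

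Could the design absorb a fall? With a sorting step it might, but whole wells go into RNA-seq, so any unconverted cells contribute their own TNF-α response. Matched medium doesn't solve this, because both genotypes could miss the threshold, or the knockout could miss it by more, making a difference in composition look like a KLF2 effect. A pilot in mTeSR1 would settle it, but four passages at a typical four days each, plus conversion, takes about three weeks. You would be risking that to save ten days and £400.

I would order the E8 and thaw when it arrives, checking CD31 and CD34 on a sister well of each genotype before committing samples to sequencing. I'm fairly confident this is the better trade, even though mTeSR1 might have worked.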